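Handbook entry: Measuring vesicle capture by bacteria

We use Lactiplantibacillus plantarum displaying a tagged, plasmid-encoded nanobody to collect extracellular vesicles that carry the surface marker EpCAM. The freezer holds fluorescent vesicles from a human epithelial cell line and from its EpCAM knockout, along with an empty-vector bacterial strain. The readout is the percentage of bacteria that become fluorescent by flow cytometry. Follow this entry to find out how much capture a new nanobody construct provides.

Do not simply subtract the knockout signal. Knockout vesicles still carry human glycoproteins that bacterial lectins may bind. Particles lacking their target protein can even be stickier than those bearing it, so subtraction can hide real capture.

1. Prepare PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) for samples and controls. This is the key step, because the sugar competes for mannose-binding sites that albumin leaves open.
2. Match the vesicle stocks by particle count, so that dose differences do not masquerade as specificity.
3. Pair each stock with each strain, using 3 × 10⁷ washed cells per tube. Initially, run all four pairings with and without sugar to see what it changes.
4. Titrate concentrated vesicles, starting at 2.5–20 µL in a constant final volume. Keep the dose that best separates capture from both backgrounds.
5. Incubate for 4–5 hours at 4°C to allow binding. These conditions are not optimized.
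6. Wash away free vesicles, fix in 4% formaldehyde, and record the fluorescent percentage. Two 1 mL washes in cold binding buffer are a reasonable but untested choice.
7. Confirm that sugar leaves knockout binding low and similar on both strains while barely changing EpCAM-vesicle binding to the display strain. Titrate the sugar if background persists.
8. Report all four values. Calculate capture as display minus empty-vector signal with EpCAM-bearing vesicles. That control remains necessary and may rise slightly with sugar.
9. Stain the tag separately, since perhaps only a third of cells display the nanobody, which limits the expected signal.

The lectin explanation is inferred, and its extension from enveloped particles to vesicles is unproven, so do not skip step 7. This species may need another competitor. Leave out the sugar if your binder recognizes mannose or you want total capture, including natural adhesion.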